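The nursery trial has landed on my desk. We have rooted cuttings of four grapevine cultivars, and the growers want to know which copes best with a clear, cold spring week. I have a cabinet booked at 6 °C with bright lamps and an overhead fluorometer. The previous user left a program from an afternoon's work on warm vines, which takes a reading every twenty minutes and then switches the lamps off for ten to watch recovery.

An afternoon in the warm tells me little about what this program does over a cold week. Chilled Arabidopsis can reportedly be held back considerably by saturating pulses given more than hourly, small as their photon total is. Slow repair is a plausible reason, and that could apply to vines. My worst cultivar might simply be the one that least tolerates being flashed.

I'll make two edits. Readings go to every 60 minutes, and the dark step drops to two minutes. That allows most fast quenching to relax, whereas the old program would darken half the day and might add its own stress. With Fm from before dawn, Fm′ in the light and Fm″ after darkness, fast NPQ is Fm/Fm′ − Fm/Fm″.

The hourly figure is only a preliminary guide from another species. I'll rehearse the whole week with matched cuttings spared all daytime measurements, comparing predawn Fv/Fm each day and ΦPSII once at the finish. Any shortfall in the monitored vines means I need a longer gap.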